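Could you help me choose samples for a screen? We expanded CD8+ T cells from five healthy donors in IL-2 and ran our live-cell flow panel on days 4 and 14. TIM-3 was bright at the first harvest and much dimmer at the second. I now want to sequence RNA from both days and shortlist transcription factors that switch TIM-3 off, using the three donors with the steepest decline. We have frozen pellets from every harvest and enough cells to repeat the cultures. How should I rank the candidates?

Measure total TIM-3 alongside surface TIM-3 before choosing donors or ranking anything. Your panel sees only protein on the outside of the cell. Late effectors grown in IL-2 can hold much of their TIM-3 internally, so the surface can dim while total protein and mRNA rise. You could be screening for a shutdown that never happened.

Start by immunoblotting whole-cell lysates from your pellets. Then repeat the cultures and do the following on both days.

1. Label each donor's cells with a fixable viability dye and anti-CD8, and divide them between two tubes.
2. Give both saturating anti-TIM-3 for 30 minutes on ice, then wash.
3. Fix both in 2% paraformaldehyde for about 15 minutes, wash, and permeabilize. Try five minutes in 0.1% Triton, checking that the epitope and fluorophores survive.
4. Block with serum. Add the same TIM-3 conjugate to the total tube for 30 minutes and buffer to the surface tube. Wash twice and acquire.
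5. Process fluorescence-minus-one controls identically. These miss nonspecific antibody binding, so titrate the second stain against TIM-3 knockdown cells.

Subtract matched background from each median to get surface signal S and total signal T. Calculate S(day 14)/S(day 4) and T(day 14)/T(day 4) per donor. A falling S/T suggests a shift inward, although it is only a relative index because fixation alters binding.

The evidence for this pattern is limited and the flow assay needs validating, so compare it with your blots, add qPCR, and confirm location by confocal microscopy.

If total protein and mRNA both fall, your repressor screen is reasonable, and you can choose donors by those declines. If they rise, redirect the screen toward what controls TIM-3's location. Surface CEACAM1 would then be worth staining, since it may support surface TIM-3, although direct binding is disputed.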